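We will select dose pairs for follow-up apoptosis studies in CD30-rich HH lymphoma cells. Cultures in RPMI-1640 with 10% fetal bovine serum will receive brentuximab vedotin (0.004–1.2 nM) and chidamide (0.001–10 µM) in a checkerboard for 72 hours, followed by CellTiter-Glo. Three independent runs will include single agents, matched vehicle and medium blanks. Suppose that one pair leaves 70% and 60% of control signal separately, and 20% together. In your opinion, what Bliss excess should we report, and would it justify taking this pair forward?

CellTiter-Glo measures ATP as a proxy for viable cells, and Bliss independence multiplies the fractions remaining after each drug. Here, 0.70 × 0.60 predicts 42% of control signal, against 20% observed.

Could adding antibody protein itself enhance chidamide's effect? Even 1.2 nM conjugate is only about 0.18 µg/mL, roughly twenty thousand times less than the serum protein already in every well, so a nonspecific protein effect is implausible.

Report a Bliss excess of 22 percentage points (80% inhibition observed versus 58% expected), with its spread across the three runs. An excess that large, reproduced across runs, justifies taking this pair into the apoptosis studies.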